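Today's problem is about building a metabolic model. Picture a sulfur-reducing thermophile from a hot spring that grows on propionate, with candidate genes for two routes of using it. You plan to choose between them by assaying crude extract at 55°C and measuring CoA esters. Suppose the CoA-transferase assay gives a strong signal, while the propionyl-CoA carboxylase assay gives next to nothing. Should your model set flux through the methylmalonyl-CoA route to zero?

Think about how that signal comes to exist. The enzyme must make enough product to detect, and the product must still carry CoA when you measure it. Any released acid drops out of view. Your transferase result guarantees neither condition for the carboxylase.

In propionate-grown Desulfurella acetivorans, direct transferase assays work at 55°C, yet the carboxylase can be hard to see by thioester formation while still giving labeled free methylmalonate. Maybe the thioester hydrolyzes, or maybe the activity is just faint. The evidence is slim, and for your organism this is a possibility to test.

So give the assay some product and see whether you get it back. Use about 0.1 mM methylmalonyl-CoA, without propionyl-CoA, at 55°C, with and without extract. Quench cold at zero, one, five and ten minutes, and run HPLC for methylmalonyl-CoA, succinyl-CoA and free CoA. Equal disappearance indicates chemical breakdown. If the extract is responsible, identify what it makes.

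Do you get mostly succinyl-CoA or succinate? Then follow those. Does the spike stay put? Then examine activity and sensitivity, and keep HPLC if you can get product linear with time and protein. If it hydrolyzes, or you need more sensitivity, try the free acid first, though that qualitative assay isn't established as better.

You incubate extract at 55°C in 100 mM Tris-HCl, pH 7.8, containing 40 mM NaH¹³CO₃, 1 mM propionyl-CoA and 5 mM each of ATP, MgCl₂ and dithioerythritol. Stop samples at zero, five and ten minutes and dry them under nitrogen at 70°C. Add 50 microliters each of anhydrous acetonitrile and MTBSTFA containing 1% tert-butyldimethylsilyl chloride, then hold at 70°C for half an hour. On the GC-MS, use standards to tell methylmalonate from succinate and to correct for natural isotopes. You want label that climbs with time and fails to appear without ATP or propionyl-CoA.

Until you have done those checks, leave the route open in your model.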